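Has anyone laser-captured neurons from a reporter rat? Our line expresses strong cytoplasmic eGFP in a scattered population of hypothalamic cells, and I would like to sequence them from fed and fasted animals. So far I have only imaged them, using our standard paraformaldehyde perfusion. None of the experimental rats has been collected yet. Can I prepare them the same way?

Try sucrose without fixative first. Paraformaldehyde costs you RNA yield and quality, while simply freezing the brain usually leaves eGFP dim. Perfuse with phosphate-buffered saline, then 20% sucrose in that buffer, scaling the volumes for rats. Leave the brain in cold 30% sucrose overnight before freezing. In mice, this keeps bright cells recognizable through ethanol and xylene and allows RNA integrity numbers above 8. Your rats need their own pilot, so examine one completely dried slide and measure RNA integrity after capture. Consider fixing only if that fails.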